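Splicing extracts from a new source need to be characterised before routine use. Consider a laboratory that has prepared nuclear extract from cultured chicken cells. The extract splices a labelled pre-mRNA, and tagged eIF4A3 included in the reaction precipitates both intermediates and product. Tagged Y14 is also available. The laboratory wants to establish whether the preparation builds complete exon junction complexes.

Perform the precipitation with and without 1% Empigen BB, using each bait in turn and omitting crosslinking. A gentle precipitation alone can flatter an extract, since eIF4A3 associates with splicing complexes even where deposition is impossible. Empigen disrupts this association. By contrast, ATP-bound eIF4A3 that MAGOH–Y14 has fastened around RNA remains in place with its partners. Y14 therefore retrieves spliced mRNA without needing its own contact with it.

Supply the bait at the start of a two-hour splicing reaction, and divide the sample afterwards. Keep Empigen in one portion throughout capture and washing. After proteinase K treatment and electrophoresis, correct each band for the tag-only control, divide by its input band and multiply by the proportion of input loaded.

A competent extract gives detergent-resistant spliced mRNA with both baits, while intronless RNA remains near background. This demonstrates stable assembly, although it does not show that either bait touches RNA. Because the supporting evidence comes from human material and is qualitative, run a human extract alongside before interpreting a weak avian signal.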